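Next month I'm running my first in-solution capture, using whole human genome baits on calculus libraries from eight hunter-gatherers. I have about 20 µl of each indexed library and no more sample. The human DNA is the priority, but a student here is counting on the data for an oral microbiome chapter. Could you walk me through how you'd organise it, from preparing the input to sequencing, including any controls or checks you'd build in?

I'd reserve uncaptured library for the student first, because capture can reduce the usable microbial data. Calculus is often below 0.5% human and may enrich only a few-fold, so pilot before committing all eight.

1. Freeze 10 µl of each library. Quantify the rest by qPCR and check for dimers.
2. Amplify about 5 µl across four PCRs, stopping before plateau. Use a uracil-tolerant polymerase if the libraries haven't been amplified yet.
3. Shotgun sequence some product, plus extraction and library blanks, to 10–20 million reads per sample. This gives the student's dataset and your baseline for human content, damage and complexity.
4. Capture two promising libraries separately, typically using 100–500 ng each, with adapter blockers and Cot-1 DNA. Hybridise for 24–48 hours at around 60 °C, following the kit's ancient DNA protocol. Include a blank and, ideally, a proven ancient library.
5. Amplify half the product, usually for 10–14 cycles, and keep the remainder.
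6. Sequence 2–5 million read pairs at 2 × 75, with unique dual indexes if available. Check unique human yield, duplication, damage and mitochondrial contamination before scaling up.

If the student also uses captured reads, compare 16S assignment rates before and after capture in the pilot. Phylum proportions tend to hold, but the share assigned to OTUs can halve, so allow roughly twice the depth if duplication permits.

A second capture round helps only if complexity remains high. If yield is poor, try mitochondrial baits for maternal lineages, or a SNP panel for ancestry in the best libraries.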